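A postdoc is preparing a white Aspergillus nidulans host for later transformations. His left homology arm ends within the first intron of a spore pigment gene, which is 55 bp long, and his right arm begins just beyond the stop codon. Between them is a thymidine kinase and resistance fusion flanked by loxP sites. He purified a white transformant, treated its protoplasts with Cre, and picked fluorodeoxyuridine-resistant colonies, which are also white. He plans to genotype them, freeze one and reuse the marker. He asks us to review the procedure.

His procedure is sound, and he should carry on.

A loxP left in a short fungal intron deserves attention when removal of the cassette is supposed to bring a gene back. The scar can then keep the gene well below normal function despite preserved splice signals. For that purpose, an insertion about 7 bp upstream of the start codon is preferable, since the cassette still turns the gene off and the scar can be nearly harmless. That preference has limited support and mixed results across labs, so anyone relying on it should check their own excisants beside wild type.

The positions of his arms settle the matter here. Integration removed everything from the first intron through the stop codon, and Cre cannot return that sequence. This is a permanent deletion, white colonies are expected, and moving the scar would gain nothing. He can finish with the ordinary checks.

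1. He should confirm both integration junctions in the parent and verify that the deleted coding region is absent.
2. He should compare the selection plates with protoplasts given no Cre. Some resistance arises without excision, so growth alone is insufficient evidence.
3. He should test several colonies with two flanking primers and one cassette primer. The expected excised product is the wild-type length, minus the deleted segment, plus the 34 bp loxP and any cloning remnants.
4. He should repurify any isolate giving both excised and cassette bands, which suggest mixed nuclei, and reject any that retains the wild-type allele.
5. He should confirm that the chosen isolate is sensitive to the antibiotic again, since the next transformation depends on that.
6. He should check that it grows and sporulates normally and remains white, then freeze it.

An isolate passing these checks is the marker-free host he wanted, and no redesign is needed.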